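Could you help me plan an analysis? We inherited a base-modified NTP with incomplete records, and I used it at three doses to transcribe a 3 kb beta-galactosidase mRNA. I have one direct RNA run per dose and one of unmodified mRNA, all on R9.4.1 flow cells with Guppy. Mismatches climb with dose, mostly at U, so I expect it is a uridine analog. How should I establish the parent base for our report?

Reporting a uridine analog now could misidentify a modified cytidine. Pseudouridine and biotinylated cytidine both raise pooled mismatches mainly at U, which this platform already calls worst. Subtracting your control's overall U rate won't separate them, since the rise itself is at U. Keep your curves as evidence of dose response, and identify the base as follows.

1. Sequence more independent unmodified preparations, aiming for at least three in total. These matter most, because ordinary RNA shows roughly one substitution in ten calls, spread unevenly along the molecule.

2. In every sample, calculate mismatches / (matches + mismatches) at each reference position.

3. Subtract each position's mean control rate from its rate in the modified sample, starting with your highest dose that has good depth. Use disagreement among controls to choose a coverage minimum and a noise threshold.

4. Order the positions by that difference. Count A, C, G and U in the reference at the upper and lower 5%, about 150 sites apiece if the whole mRNA is covered.

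5. Find the base whose share of the upper group exceeds its share of both the lower group and the mRNA. If that is C, favor a cytidine analog despite your pooled curves.

6. Repeat at other cutoffs, such as 2% and 10%, where the enrichment should persist. Then rank one control against another, where it should disappear.

7. Seek corroboration from indel rates across doses and from dwell times in five-base windows centered on your candidate. Judge effect sizes rather than P-values. Biotin on C can lengthen dwell by about half, while other base modifications may shift it by a tenth or less. Raw currents can help, but may miss pseudouridine and N1-methyladenosine.

Report a likely parent base. The ranking cannot distinguish cytidine modifications or classify single molecules, and it can mislead for 2′-O-methylation. Its supporting evidence is slim, so transcribe your template with known modified C and U and check that both are assigned correctly.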